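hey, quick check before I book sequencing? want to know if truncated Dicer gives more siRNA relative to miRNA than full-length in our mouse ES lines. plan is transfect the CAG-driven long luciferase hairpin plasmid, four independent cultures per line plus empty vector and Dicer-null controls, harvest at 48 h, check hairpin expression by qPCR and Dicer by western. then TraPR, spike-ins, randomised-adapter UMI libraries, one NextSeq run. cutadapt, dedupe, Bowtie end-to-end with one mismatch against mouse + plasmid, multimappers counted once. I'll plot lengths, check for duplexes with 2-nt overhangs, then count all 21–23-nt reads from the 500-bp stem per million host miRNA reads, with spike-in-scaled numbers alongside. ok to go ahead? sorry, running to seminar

The main question is whether 21–23-nt reads from the stem really represent siRNAs. An abundant hairpin transcript sheds degradation fragments, and in a total small RNA library some would fall in that window and inflate the count. Here, however, TraPR selects Argonaute-loaded RNA before ligation, removing most free fragments. The Dicer-null cells reveal any remaining Dicer-independent background, while the length profile and 2-nt overhangs provide separate evidence of dicing. Counting the whole window is therefore reasonable.

Mapping could mislead because an inverted repeat lets a read align to both arms, but counting multimappers once avoids both doubling and discarding those reads. Luciferase sequence should also be readily distinguishable from mouse sequence. Adenosine editing could push some reads past the one-mismatch limit, although heavily edited duplexes are poor Dicer substrates, and there is little reason to expect a large difference in that loss between lines. Randomised adapters reduce ligation bias, and UMIs keep abundant, identical small RNAs from being mistaken for PCR copies.

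The denominator deserves thought because truncating Dicer may alter miRNA production, so the ratio could rise through miRNA loss alone. The stated question concerns siRNA relative to miRNA, though, and the spike-in-scaled numbers will help show which side moved. Unequal transfection or Dicer abundance could also imitate a difference in enzyme behaviour, but the qPCR and western address those explanations. Long double-stranded RNA can provoke an interferon response in many cells, yet that response is weak in mouse ES cells and is unlikely to dominate at 48 hours.

None of these risks looks large enough to justify changing the design, so go ahead and book the sequencing as planned. Confidence is fairly high that it will show whether the truncated line carries more Argonaute-loaded hairpin siRNA relative to miRNA than the full-length line.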